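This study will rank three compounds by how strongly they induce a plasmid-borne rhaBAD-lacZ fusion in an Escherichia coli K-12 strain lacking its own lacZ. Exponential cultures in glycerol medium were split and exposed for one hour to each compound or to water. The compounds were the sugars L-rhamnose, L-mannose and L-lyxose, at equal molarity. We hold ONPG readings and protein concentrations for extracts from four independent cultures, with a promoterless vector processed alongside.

Most analysts would begin by dividing treated by untreated specific activity, and we will do exactly that.

This ratio becomes misleading when the treatment harms the reporter. Oxidants such as peroxides and redox-cycling quinones can inactivate β-galactosidase and may impair translation, so each can conceal a different share of the induction. Such comparisons need mRNA measurements, with tests on preformed enzyme and an unregulated fusion. Our treatments are simple sugars that do not act as oxidants under these culture conditions, so that extra work is unnecessary.

1. We will subtract the reagent blank from each absorbance at 420 nm and use only readings taken while color was developing linearly, because a saturated reaction understates activity.
2. We will calculate specific activity as the absorbance change per minute divided by the milligrams of protein in the reaction. This allows for differences in the amount of material harvested.
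3. We will subtract the specific activity of the matching promoterless sample to remove expression arising from the vector.
4. Within each independent culture, we will calculate fold induction as corrected activity with sugar divided by corrected activity with water. Repeat assays of one extract will be averaged and counted once.
5. If activity with water cannot be distinguished from background, we will compare corrected activities directly, since a denominator near zero makes ratios unstable.
6. Otherwise, we will report each sugar's geometric mean fold with a 95% confidence interval, and compare log folds by analysis of variance with culture as a block.
7. We will rank the sugars by those means, using Tukey's pairwise comparisons to state which differences remain unresolved.

The conclusion will apply to this plasmid, concentration and exposure time. Stable enzyme made before treatment can compress short-term folds, but portions of a split culture start with the same amount, so it will not change their order.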